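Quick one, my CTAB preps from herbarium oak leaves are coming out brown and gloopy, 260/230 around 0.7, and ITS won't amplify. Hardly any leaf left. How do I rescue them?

Your preps are probably rescuable without using more leaf. The brown is oxidised polyphenols and the gloop is polysaccharide, and both inhibit PCR. First try 1 µl of 1:10, 1:50 and 1:100 dilutions in 25 µl reactions with BSA at 0.5 to 1 mg/ml final, for 35 to 40 cycles. Amplify ITS1 and ITS2 separately with plant-specific primers, since herbarium DNA is fragmented and often carries fungi. Oak ITS is GC-rich, so 3 to 5% DMSO helps.

Alongside, spike a little extract into a control reaction that normally works. If that fails, you have inhibition. If it works at a dilution where your sample gives nothing, the template is probably too scarce or broken.

For persistent inhibition, clean half of each prep. Dilute it to 200 µl in TE, add an equal volume of 2% CTAB buffer containing 2% PVP, and bring the NaCl to 1.4 M final. Heat at 60 °C for 15 minutes and extract with chloroform:isoamyl alcohol (24:1) until the interface is clean. Raise the aqueous phase to about 2 M NaCl, which keeps much of the polysaccharide dissolved, and precipitate with two volumes of ethanol and some linear acrylamide carrier. Wash twice in 70% ethanol and resuspend in 30 µl of low-EDTA TE. Keep the supernatants until you've confirmed recovery by Qubit, as NanoDrop readings are unreliable here.

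If colour remains, use a Zymo OneStep PCR Inhibitor Removal column. For very low yields, I'd replace the re-extraction with a 1.8× SPRI bead cleanup, diluting first so the beads can move.

If clean DNA still fails, check its size and try a plastid target under 150 bp, such as the trnL P6 loop. When only that works, go to genome skimming, which usually recovers ITS from short fragments. Save the remaining leaf for last, and give about 10 mg of ground tissue two or three sorbitol washes with PVP and mercaptoethanol before lysis.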